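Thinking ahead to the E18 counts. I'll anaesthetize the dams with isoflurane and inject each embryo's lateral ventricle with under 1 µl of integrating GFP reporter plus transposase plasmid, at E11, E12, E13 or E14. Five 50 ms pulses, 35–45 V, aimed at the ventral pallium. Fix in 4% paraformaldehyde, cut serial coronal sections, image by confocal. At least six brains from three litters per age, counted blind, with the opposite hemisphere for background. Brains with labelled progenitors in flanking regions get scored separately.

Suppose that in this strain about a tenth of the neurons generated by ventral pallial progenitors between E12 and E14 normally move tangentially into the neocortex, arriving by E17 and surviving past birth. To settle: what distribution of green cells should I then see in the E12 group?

Electroporation was largely worked out on dorsal cortex, and it relies on progenitors touching the ventricle and passing plasmid to their daughters. Ventral pallial progenitors also line the ventricle, so I would ask whether the tangential migrants could somehow escape labelling. Neurons that had already left by E12 will be missed, but yours are born from E12 to E14, and integration keeps their lineage labelled through further divisions. Nearly all would have to come from an inaccessible progenitor pool to disappear, and nothing here suggests that.

Could the pulses stop them migrating? Your voltage may cost some young embryos, but tangential migration survives electroporation well, as labelled interneurons from the ganglionic eminences show. A selective block is unlikely. The narrow target also risks labelling neocortical progenitors directly, which your separate scoring handles.

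In well-targeted E12 brains, you should therefore see most green cells along the radial path into the ventrolateral pallium, including piriform cortex, the endopiriform region and pallial amygdala, with a clear minority scattered in the ipsilateral neocortex, away from labelled radial fibres. Expect roughly a tenth of green neurons there, or somewhat less of all green cells, since progenitors and later progeny also carry GFP. E18 is late enough to see them.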